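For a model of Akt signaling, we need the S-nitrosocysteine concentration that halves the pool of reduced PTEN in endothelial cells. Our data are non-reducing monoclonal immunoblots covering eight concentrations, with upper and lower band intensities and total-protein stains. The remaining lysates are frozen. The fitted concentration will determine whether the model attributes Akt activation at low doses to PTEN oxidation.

Fitting the lower band's share could put the halfway concentration too high and wrongly discount PTEN's role.

To see why, let P be PTEN per unit protein, f its oxidized fraction, and k the antibody's response to reduced PTEN. Let e be the relative detection of oxidized PTEN. After total-protein normalization, the bands are R = kP(1 − f) and O = kPef. Therefore:

O/(O + R) = ef/(1 − f + ef).

For partial oxidation, this equals f only when e = 1. S-nitrosocysteine can make e small, although the evidence involves just one antibody and cell type.

R contains no e. With P constant, it follows that:

Percent loss = 100 × (1 − R_dose/R_untreated).

Fit this curve and take the concentration giving 50% loss as an uncalibrated estimate.

To verify constant P, treat split lysates, freed of excess alkylator, with vehicle, 20 mM DTT, or 20 mM ascorbate (30 minutes, 25°C, dark). Quench with non-reducing buffer containing 100 mM maleimide and reblot. DTT should equalize the signal across doses. If ascorbate reduces a known S-nitrosothiol but restores nothing here, that supports a disulfide.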